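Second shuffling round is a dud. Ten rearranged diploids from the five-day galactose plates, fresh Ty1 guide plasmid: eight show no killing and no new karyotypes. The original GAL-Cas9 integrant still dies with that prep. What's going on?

Most likely, those eight lost Cas9 in round one, and your control clears the plasmid prep. The cutting that rearranged them can also remove a heterozygous cassette through loss of heterozygosity or chromosome loss, and five days on galactose strongly favours those cells. Less likely, they have mutated Cas9 or lost galactose induction or their cuttable Ty1 sites.

Check the cassette by marker and PCR first. If it remains, test growth on galactose and try a proven single-copy guide with a scorable edit, alongside the original integrant. PCR alone misses point mutations. Successful editing points to altered Ty1 targets, so change guides. Poor galactose growth calls for another promoter. If Cas9 is missing or inactive, supply it on the guide plasmid, and restored killing will confirm the diagnosis.

Meanwhile, carry on with the two responders. In future, try inducing for two to four hours, recover on glucose and reintroduce Cas9 where needed. Longer induction probably adds few changes per survivor. Pulses kill little, so check each round by karyotype.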